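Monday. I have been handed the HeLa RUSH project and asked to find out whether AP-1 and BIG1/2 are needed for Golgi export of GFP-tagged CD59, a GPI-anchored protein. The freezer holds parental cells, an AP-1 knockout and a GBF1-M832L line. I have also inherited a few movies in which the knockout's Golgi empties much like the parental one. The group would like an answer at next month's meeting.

Those movies tell me only that bulk speed is preserved. If sorting fails, microtubule-dependent tubules could still haul CD59 out with everything else. Above all, I need each perturbation and its control both with and without nocodazole.

I will put on 10 µM four hours before biotin and leave it there. Unless I see scattered stacks and export in controls, I cannot interpret that arm.

For BIG1/2, I will use the GBF1-M832L line so the Golgi survives brefeldin A. That goes in at 10 µM, five minutes after release, with cycloheximide present. Extra dishes get a washout at 60 minutes, after which export should return even in nocodazole. I will back this up with knockdown, where I anticipate slowing only.

Each movie will run two hours, with a Golgi marker defining all the stacks. I must score arrival on its own, or a late influx could pass for retention. From each peak, or post-washout peak, I will fit F(t) = A·exp(−t/τ) + C. Curves that stay level get a retained fraction.

My readout is τ(perturbed)/τ(control), compared between microtubule conditions over independent experiments. If a bypass is operating, nocodazole should take the AP-1 ratio from about one toward two, and turn the BIG1/2 delay into a standstill.

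I also need to see the carriers. With microtubules intact, I will look for extra tubules and release the cation-dependent mannose 6-phosphate receptor alongside CD59. Finding them together would suggest failed sorting. The evidence for mixing is slim, so I will score plenty of cells.

Finally, my mask may include attached recycling endosomes. High-resolution Rab11 images should help separate trans-Golgi retention, expected for BIG1/2, from impaired endosome detachment, suspected for AP-1.

At the meeting I can speak to a role in microtubule-independent export. Nocodazole is too artificial to tell me either factor's share of ordinary traffic.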